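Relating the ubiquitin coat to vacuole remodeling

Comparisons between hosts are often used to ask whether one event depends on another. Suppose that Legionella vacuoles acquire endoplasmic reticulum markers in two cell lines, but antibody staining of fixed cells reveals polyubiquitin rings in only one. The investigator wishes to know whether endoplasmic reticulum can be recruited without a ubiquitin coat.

That inference requires proof that a coat would be visible, since stained cytosolic polyubiquitin can hide it. Begin with intact cells, and score them if wild-type and dotA controls differ clearly. Mouse bone marrow-derived macrophages and U937 cells generally pass, with about 55–80% of wild-type vacuoles positive.

Where bright cytosol obscures the positive control, disrupt both lines gently, remove the nuclei, and centrifuge the supernatant onto coverslips before fixing and staining.

Reports of masking conflict for U937 and remain unconfirmed for Drosophila Kc167. Test each line in your own laboratory.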